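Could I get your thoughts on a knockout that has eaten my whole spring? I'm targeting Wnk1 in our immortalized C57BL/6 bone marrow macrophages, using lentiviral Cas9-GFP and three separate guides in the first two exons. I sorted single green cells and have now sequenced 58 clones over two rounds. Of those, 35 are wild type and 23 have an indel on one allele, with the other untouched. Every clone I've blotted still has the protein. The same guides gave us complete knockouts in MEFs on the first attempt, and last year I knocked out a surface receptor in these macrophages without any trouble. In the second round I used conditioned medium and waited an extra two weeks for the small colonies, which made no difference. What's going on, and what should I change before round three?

Most likely your nulls are dying through the NLRP3 inflammasome, which MEFs lack. WNK1 limits the chloride and potassium loss that activates NLRP3, and one allele is enough, which fits your 23 heterozygotes. Conditioned medium and waiting wouldn't remove that pressure. Pyroptosis during cloning isn't proven, though. Weak editing, perhaps from Cas9 silencing, is the other candidate: with only 20% of alleles edited, you might expect just two or three biallelic clones anyway.

I would hold off on cloning and do this:

1. Borrow or make a line lacking NLRP3, ASC or caspase-1, and confirm that LPS plus nigericin releases no IL-1β.
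2. Electroporate Cas9 RNPs into that line, parental cells and a heterozygote, with your receptor guide as a control. Sequence the pools on days 3, 7 and 14. Frameshifts that fade only with the inflammasome intact implicate it, while low, steady editing points to delivery.
3. If editing is low, optimize RNP delivery until frameshifts hold above about 70%.
4. If you don't need the inflammasome, screen 30 to 40 clones from the deficient line, with controls from the same parent.
5. If you need it, assay fresh pools around days 4 to 6, checking protein loss and viability, or use floxed Wnk1 CreERT2 macrophages. Alternatively, introduce guide-resistant, degron-tagged WNK1, knock out the endogenous gene, then degrade the protein on demand. At roughly 7 kb, it suits piggyBac better than lentivirus. Recovering nulls only with the rescue also confirms the dependence.

Keep your heterozygotes, since those with frameshifts need only one more hit. Meanwhile, 1 to 10 µM WNK463 for an hour can get you data, although it inhibits all four WNKs.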